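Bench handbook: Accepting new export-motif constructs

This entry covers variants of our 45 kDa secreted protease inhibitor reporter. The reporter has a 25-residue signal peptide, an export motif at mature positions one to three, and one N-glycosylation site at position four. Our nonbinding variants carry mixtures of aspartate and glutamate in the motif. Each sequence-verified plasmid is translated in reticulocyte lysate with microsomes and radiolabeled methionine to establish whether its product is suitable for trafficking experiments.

Sequencing cannot show that a sequon is used. Acidic residues between the cleavage site and the acceptor can abolish glycosylation and spare cleavage, leaving a variant 2–3 kDa lighter than the parent. The parent can acquire its glycan even with the receptor able to bind alongside during synthesis. Evidence for this loss is limited, and it is not seen in every lab or acidic variant, so test each construct.

1. Prepare three references with glutamine replacing the acceptor asparagine: the parent, the variant and a cleavage-defective reporter. The variant's own reference matters most, because it has the same acidic residues and cannot be glycosylated.

2. Analyze each translation with and without proteinase K, and assign only protected species. Untranslocated precursor follows membranes into immunoprecipitates, and its extra 2.75 kDa or so (0.11 kDa per residue) resembles a glycan.

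3. Run all five constructs together until the 17 or 26 kDa marker exits. Short runs hide these small differences.

4. Record "cleaved, unglycosylated" when the variant aligns with its own reference and the parent's reference, below the parent. Record "glycosylated" when it runs above its own reference. When those two references separate, compare them with the cleavage-defective reporter, because either charge or a retained signal peptide could be responsible.

5. Digest with Endo H for independent confirmation. The parent should descend to approximately the position of an unglycosylated variant, which should be unchanged. A variant that shifts down with Endo H or PNGase F has a glycan.

6. For an unglycosylated variant, establish that the parent's glutamine reference binds the receptor and is secreted. Then compare motifs using the glutamine constructs, so that only one feature differs.

7. Repeat the controls when moving into intact cells, because the microsome result may not carry over.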